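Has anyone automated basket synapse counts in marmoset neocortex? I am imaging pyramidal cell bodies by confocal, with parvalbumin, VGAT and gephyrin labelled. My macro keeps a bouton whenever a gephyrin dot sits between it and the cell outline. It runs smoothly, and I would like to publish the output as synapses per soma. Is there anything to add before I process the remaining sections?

**Best answer:** Add a GABA-A receptor α1 stain. Have the macro accept parvalbumin/VGAT boutons with receptor on their somatic side, validate its distance limit by shifting channels, and log gephyrin separately.

In mouse cortex, up to about a third of genuine somatic inhibitory synapses show no gephyrin, and over half of confocal appositions can look negative, some being bystanders. Your filter could thus lose real synapses, particularly small ones. Results vary among groups and marmosets need their own calibration, so inspect some rejected contacts by array tomography.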